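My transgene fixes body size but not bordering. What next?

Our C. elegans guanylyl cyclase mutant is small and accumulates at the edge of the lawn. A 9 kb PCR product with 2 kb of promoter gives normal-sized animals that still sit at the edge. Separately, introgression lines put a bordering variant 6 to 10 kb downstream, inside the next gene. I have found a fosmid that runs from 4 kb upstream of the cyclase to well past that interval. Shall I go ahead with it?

Use that fosmid as one of your controls, and make the main injection a set of overlapping clones that reaches much farther in both directions.

Partial rescue and a variant in the next gene both point toward long-range control. Your introgressions, however, can detect only polymorphic sequence. Bordering might also depend on an invariant element 20 kb upstream, for example, which your fosmid would leave out.

First, check that a second cyclase allele causes bordering and fails to complement yours. Otherwise a background mutation could explain the unrescued behavior.

Next, select two or three overlapping fosmids that together give about 25 to 40 kb before the cyclase and the same after it. Include the entire neighboring gene. Do not economize upstream just because the variant is downstream. The overlaps let the pieces recombine as the array forms.

Inject them together at about 10 ng/µL per fosmid, with a fluorescent marker. At the same time, prepare separate mixtures containing each fosmid singly, your 9 kb product, and only the marker. That last control matters because marker transgenes can alter behavior.

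For each mixture, run three or more assays on each of three or more independent lines. Record size and bordering as separate outcomes, since a normal-sized worm may still lack expression in the cells that control bordering. For the same reason, do not use a reporter based on the 9 kb product to name those cells.

Should only the combined clones correct bordering, cut back the left and right ends in turn. Also inject a version with the cyclase disrupted, because you are adding extra copies of its neighbors. Should nothing correct it, try broader coverage or complex genomic carrier DNA before dropping the cyclase.

Treat the distances as a starting guess drawn from one locus. You may need less, and the long flanks may work by preventing silencing instead of contributing enhancers.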